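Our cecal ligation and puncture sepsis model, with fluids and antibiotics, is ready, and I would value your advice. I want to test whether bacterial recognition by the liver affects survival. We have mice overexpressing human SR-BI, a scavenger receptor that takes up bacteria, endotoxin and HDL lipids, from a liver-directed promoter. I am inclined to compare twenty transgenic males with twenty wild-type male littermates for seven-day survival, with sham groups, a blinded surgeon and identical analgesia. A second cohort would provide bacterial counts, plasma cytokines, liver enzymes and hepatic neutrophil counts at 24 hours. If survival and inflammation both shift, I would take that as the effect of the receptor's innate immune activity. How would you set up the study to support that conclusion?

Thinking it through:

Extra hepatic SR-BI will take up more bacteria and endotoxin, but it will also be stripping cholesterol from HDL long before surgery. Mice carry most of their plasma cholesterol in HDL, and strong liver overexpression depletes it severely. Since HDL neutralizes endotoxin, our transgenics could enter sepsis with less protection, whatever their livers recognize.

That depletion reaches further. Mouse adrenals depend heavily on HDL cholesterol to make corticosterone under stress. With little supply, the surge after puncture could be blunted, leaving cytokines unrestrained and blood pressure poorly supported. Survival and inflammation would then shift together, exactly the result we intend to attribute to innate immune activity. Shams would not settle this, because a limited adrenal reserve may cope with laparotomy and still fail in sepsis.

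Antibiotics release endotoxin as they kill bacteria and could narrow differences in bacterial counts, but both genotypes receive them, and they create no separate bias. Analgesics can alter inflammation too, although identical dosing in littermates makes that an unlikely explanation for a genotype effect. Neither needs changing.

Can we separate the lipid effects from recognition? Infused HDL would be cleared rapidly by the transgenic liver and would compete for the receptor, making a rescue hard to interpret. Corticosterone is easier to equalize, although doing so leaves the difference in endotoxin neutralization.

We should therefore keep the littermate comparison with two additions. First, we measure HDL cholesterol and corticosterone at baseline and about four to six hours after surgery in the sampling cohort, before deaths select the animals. An early surge may not last if stores are low, so that sampling should extend to 24 hours and include adrenal sections stained for lipid. Second, we test whether supplying steroid improves survival. Since these mice have a live infection, could the treatment itself mislead us? It might help animals that lack the hormone while harming those with enough, so converging survival curves would not by themselves show rescue. We need to see which genotype moved, and that requires a vehicle comparison for each.

Our plan is thus four survival arms, with transgenics and littermates each receiving either vehicle or glucocorticoid plus mineralocorticoid from the time of surgery. If treated transgenics outlive their own vehicle group, and the line also shows depleted adrenals and low septic corticosterone, we can be reasonably confident of an endocrine contribution. If adrenal function is adequate and steroids bring no benefit, hepatic recognition gains support, although we cannot exclude weaker endotoxin neutralization while HDL remains low.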